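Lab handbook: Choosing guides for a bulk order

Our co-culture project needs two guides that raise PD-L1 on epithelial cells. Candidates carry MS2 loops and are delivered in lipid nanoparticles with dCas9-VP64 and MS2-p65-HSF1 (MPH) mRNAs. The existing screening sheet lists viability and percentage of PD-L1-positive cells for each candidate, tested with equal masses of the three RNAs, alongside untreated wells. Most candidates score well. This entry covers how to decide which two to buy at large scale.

Do not order from the existing sheet. Excess MPH can activate a promoter without a targeting guide, so a high score could belong to an inactive candidate. Establish the mixture, then rank.

1. Plan around a dCas9-VP64 : MPH : guide mass ratio of 0.8 : 0.00625 : 1. For 100,000 cells, that means roughly 80 ng, 0.6 ng and 100 ng. The screen used 160 times this MPH-to-guide proportion, so even a tenfold reduction leaves a large surplus.

2. Formulate each RNA separately. Keep dCas9-VP64 and guide fixed while diluting MPH from about 100 ng to 0.1 ng, and add a zero. Giving less of a premixed particle cannot change its ratio.

3. Test one targeting guide, preferably already validated, and a scrambled MS2-loop guide at every MPH level. Never skip this pairing, because untreated wells and reporter-mRNA particles lack MPH and cannot show what it does without targeting.

4. Subtract the scrambled percentage of positive cells from the targeting percentage. Adopt the lowest MPH level at which this difference is nearly maximal and scrambled wells remain close to untreated. Choosing the brightest well could reward background.

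5. Co-encapsulate at that ratio and titrate total RNA with both guides, since background must also be low in the final particles. If it rises, cut MPH first and run MPH alone to trace the source.

6. Rescreen all candidates under those conditions and rank them by their margin over the matched scrambled control. Order the best two that reproducibly exceed it. Scores may be lower than before, but they now reflect the guide you are paying for.

7. Repeat the titration whenever the promoter, cells or formulation change. The starting ratio derives from a single reporter system, and promoters that do not respond to NF-κB may show less background. Do not reuse it for plasmid or viral expression.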